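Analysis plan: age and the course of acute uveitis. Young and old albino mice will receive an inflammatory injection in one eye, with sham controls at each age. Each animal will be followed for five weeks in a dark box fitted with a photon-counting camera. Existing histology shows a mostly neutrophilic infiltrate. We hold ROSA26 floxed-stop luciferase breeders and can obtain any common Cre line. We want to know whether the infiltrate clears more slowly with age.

**Reporter.** We will breed to LysM-Cre. S100A8-Cre matches the histology more closely, but it can leave the two eyes indistinguishable in a living mouse even when neutrophils predominate. Glowing skin is a suspected, unproven cause, and a sensitive camera would collect that light too. Because LysM labels myeloid cells broadly, flow cytometry will supply the neutrophil fraction.

**Qualification.** Evidence for this preference is limited, so we will pilot both ages on our instrument. Contrast in intact animals must exceed baseline and sham values and follow the cytometry time course. Optical coherence tomography will confirm disease.

**Acquisition.** Imaging will begin ten minutes after luciferin from a single batch, with pupils dilated and ears and snout covered. We will average three exposures.

**Endpoint.** At every visit we will compute D = (injected eye flux − fellow eye flux) / flux from fur on top of the head. Raw fold change is unsuitable because the whole head brightens or dims between sessions. We will compare the decline in D between ages, treating it as a relative measure of inflammation in and around the eye.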